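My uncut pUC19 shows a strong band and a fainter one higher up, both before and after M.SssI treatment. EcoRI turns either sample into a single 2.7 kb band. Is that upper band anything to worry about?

No, that's normal for uncut plasmid. The strong band is supercoiled pUC19, and the upper one is most likely nicked circles or possibly a dimer. Both give the same 2.7 kb linear product with EcoRI, just as you saw. The band was there beforehand, so M.SssI didn't cause it, and you can carry on.

This gel doesn't show whether methylation worked. If you haven't checked, digest about 200 ng each with HpaII and MspI. Fully methylated plasmid should resist HpaII and be cut by MspI, while untreated plasmid is cut by both.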